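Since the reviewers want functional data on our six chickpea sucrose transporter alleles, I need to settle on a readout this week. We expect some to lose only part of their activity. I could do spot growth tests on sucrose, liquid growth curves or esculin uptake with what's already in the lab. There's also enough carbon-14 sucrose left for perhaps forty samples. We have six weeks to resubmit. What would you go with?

I'd use the carbon-14 sucrose for the main result and back it with liquid growth curves. Initial uptake rates measure partial losses directly, whereas spots can make a half-active allele look normal and esculin may respond to mutations differently from sucrose.

Forty samples is just enough. Spend eight on wild type and empty vector at 1, 2, 4 and 8 minutes to find the linear range. Use the other 32 for four independent transformants each of the six alleles, wild type and vector, at one time point. Start with washed mid-log cells at pH 4 to 5 and 30 °C, energised briefly with glucose. Keep sucrose at or below the Km so affinity defects show (about 0.5 mM for a SUC2 type). Filter, wash ice-cold and report vector-subtracted rates per OD as a percentage of wild type. Rehearse without label first, since you have no spares.

Meanwhile, compare growth rates on 0.5% and 2% sucrose in a strain such as SUSY7/ura3, with a glucose control. If the pilot counts barely clear vector, make these your main readout. Esculin is useful for extra replication, provided your wild type transports it.

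Aim to finish uptake by week four, and start GFP fusions now, because reviewers will probably ask whether weak alleles reach the membrane.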